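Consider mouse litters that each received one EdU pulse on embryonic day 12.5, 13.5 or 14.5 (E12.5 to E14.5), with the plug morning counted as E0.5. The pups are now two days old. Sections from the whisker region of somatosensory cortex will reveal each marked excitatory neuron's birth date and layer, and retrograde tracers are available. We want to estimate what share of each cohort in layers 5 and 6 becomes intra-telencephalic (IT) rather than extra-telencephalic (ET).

A neuron becomes labeled only if its axon takes up tracer. Let f be a cohort's true IT fraction, and let s be the probability that a subcortical injection labels a non-IT neuron. The unlabeled fraction is then

U = f + (1 − f)(1 − s).

Treating U as f requires s to be near one at every birth date. However, small capsule or peduncle injections mainly label E13.5 neurons. For the non-callosal E12.5 cohort, s is near zero, so U approaches one whatever f is. The oldest neurons appear to be IT, which can reverse the inferred birth order.

We therefore need a label that IT cells acquire directly. Young IT neurons broadly extend callosal axons, while ET neurons almost never do. If c is the probability of labeling an IT neuron from the callosum, the positive fraction is approximately cf, and s drops out. The procedure follows from making c large.

1. Inject on postnatal day 5, because pruning later removes roughly two-thirds of layer 6 callosal labeling.
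2. Saturate the tract itself, since cortical deposits reach only some axons. Use 0.5% fluorescent cholera toxin B at 1.0 and 1.4 mm behind bregma, 0.5 mm lateral. Spread about 460 nl per site across depths of 1.05–1.35 mm, no faster than about 9 nl per second.
3. Adjust coordinates in pilots until tracer is confined to the tract at two hours.
4. Examine the opposite hemisphere on day 10. Reject brains unless most upper-layer and layer 5A neurons, and roughly 30% in layers 5B and 6, are labeled.
5. For each layer and birth date, estimate f as tracer-positive excitatory EdU neurons divided by all excitatory EdU neurons.
6. Confirm little overlap with CTIP2 and, in some pups, almost none with a second subcortical color.

Because c remains uncertain in deep layers, negative cells are only presumptive ET. Report those missed by both routes separately and test them for TLE4.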